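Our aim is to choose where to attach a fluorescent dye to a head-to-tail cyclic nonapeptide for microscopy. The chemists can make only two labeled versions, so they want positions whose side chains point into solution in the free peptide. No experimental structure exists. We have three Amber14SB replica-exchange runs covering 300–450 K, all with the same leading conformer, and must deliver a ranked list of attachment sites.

**Establish the backbone before ranking sites.** Exposure calculated from the existing conformer could mislead us. Concerted ψ flips can be so slow that matching repeats all retain a wrong turn, which points side chains the wrong way. We will inspect torsion histories for two-way transitions and rerun with only the ceiling raised, watching for depletion of that conformer at 300 K.

**Diversify the protocols.** This is our main safeguard, because artifacts recur across protocols less often than the native fold does. Amber96 and Amber14SB will each be run in generalized Born solvent with REMD (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K).

**Build the consensus.** After removing the first 10%, we will combine equally many 300 K frames per protocol and superimpose their backbones. HDBSCAN will cluster the coordinate principal components explaining 80% of the variance.

**Rank the positions.** We will order side chains by relative solvent exposure within the largest cluster, without treating its size as an equilibrium probability. This approach has had little testing on flexible rings, so we will seek NOE confirmation before synthesis.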